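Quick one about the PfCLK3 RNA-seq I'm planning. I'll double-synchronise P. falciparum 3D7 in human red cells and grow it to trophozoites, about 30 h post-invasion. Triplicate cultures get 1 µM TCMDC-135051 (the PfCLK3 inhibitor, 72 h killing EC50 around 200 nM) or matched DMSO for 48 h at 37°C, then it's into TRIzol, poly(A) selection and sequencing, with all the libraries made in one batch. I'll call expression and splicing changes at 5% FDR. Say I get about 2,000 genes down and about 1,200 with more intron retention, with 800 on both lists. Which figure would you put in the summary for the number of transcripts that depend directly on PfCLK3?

The tempting figure is 800, since PfCLK3 regulates splicing, and a transcript that both retains introns and falls in abundance looks like a direct target.

But are those parasites still healthy enough to tell you that? After a brief pulse they might be, but you're giving five times the killing EC50 for 48 h, about a whole cycle. The DMSO cultures will divide, reinvade and return to trophozoites, while the treated ones will largely arrest and be dead or dying. Stage differences, transcriptional collapse and RNA decay can shift thousands of genes and change intron retention too, so the overlap is no cleaner than either list. Replicates and a 5% FDR won't remove a difference that systematic.

I'd harvest at about 30–60 minutes instead, check morphology and recovery after washout, and include an inhibitor-resistant PfCLK3 line if you can. Early splicing changes absent from that line would be your best candidates. From the 48 h design, I wouldn't report any of the three figures as direct dependence.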